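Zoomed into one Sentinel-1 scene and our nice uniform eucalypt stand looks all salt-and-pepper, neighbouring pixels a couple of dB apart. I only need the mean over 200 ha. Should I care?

No, that's normal speckle, the interference between echoes from the many scatterers within each pixel. A couple of dB between neighbours is expected in Sentinel-1 GRD data, even over a perfectly uniform stand. Your 200 ha holds about 20,000 pixels at 10 m, and although neighbours aren't independent, the speckle left in the mean will be under 0.1 dB.

To get a good mean:

1. Use calibrated backscatter, preferably terrain-flattened gamma0 if the ground slopes. You can skip speckle filtering, as averaging does that job.
2. Buffer the boundary inward by 20 to 30 m and exclude roads and firebreaks.
3. Average in linear power, then convert to dB. Averaging dB values biases the result low by roughly 0.5 dB. Earth Engine's standard collection is already in dB, so convert it first with 10^(dB/10).

If you later compare dates, stick to the same relative orbit and check for recent rain, which can shift the whole stand far more than the remaining speckle.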